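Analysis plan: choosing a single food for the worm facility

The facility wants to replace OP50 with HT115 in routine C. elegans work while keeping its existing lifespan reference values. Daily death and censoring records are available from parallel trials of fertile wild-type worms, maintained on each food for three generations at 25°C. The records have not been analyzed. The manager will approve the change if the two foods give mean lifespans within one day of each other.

**Decision rule.** We will estimate the difference in Kaplan-Meier mean lifespan, with a 95% interval of difference ± 1.96√(SE₁² + SE₂²), and check agreement among trials. Approval requires the entire interval to lie between −1 and +1 day. An interval straddling either limit is inconclusive.

**Rationale.** A nonsignificant logrank result or a hazard ratio near one cannot establish this margin. At 25°C, diet chiefly affects early adult deaths. Later convergence or crossing can conceal roughly two days of mean lifespan from both summaries.

**Tests.** The primary test of a difference is the generalized Wilcoxon, which emphasizes early deaths:

`survdiff(Surv(day, dead) ~ food + strata(trial), data = records, rho = 1)`

Logrank (`rho = 0`) and the age at 75% mortality will accompany it, whatever they show.

**Timing.** Because the expected pattern rests on limited evidence, we will plot −ln(1 − deaths/number at risk) by day on a log axis, averaged across trials. A recurring gap that closes with age supports an early effect. Parallel lines would favor prespecifying logrank in future trials.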